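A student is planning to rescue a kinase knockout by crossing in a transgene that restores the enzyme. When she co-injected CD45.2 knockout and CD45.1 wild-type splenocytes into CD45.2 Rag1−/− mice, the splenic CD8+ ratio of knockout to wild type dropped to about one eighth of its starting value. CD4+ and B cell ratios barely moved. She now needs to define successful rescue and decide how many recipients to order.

**1. Should success mean restoring the starting ratio?**

No. Healthy CD45.2 CD8+ cells can themselves lose to CD45.1 cells by twofold to tenfold in this system, even with the other lineages balanced. Complete rescue could therefore look like failure, and her eightfold drop might leave nothing to rescue.

**2. How should she set the target?**

Before breeding, she should test knockout and wild-type CD45.2 littermates side by side against one CD45.1 pool, keeping hosts, sex, cell dose and collection day alike. Each recipient's CD8+ score is log2(ending ratio/starting ratio), with CD45.2 in the numerator of both. The wild-type mean is her target. The knockout mean minus that target is the defect, assuming that marker and gene effects multiply. Rescue is worth pursuing if the confidence interval, blocked by experiment, falls below zero and the deficit follows genotype when markers are reversed.

**3. What determines the number of recipients?**

She should base her power calculation on that corrected defect and her own between-mouse variation. The background skew is inconsistent in size and supported by sparse evidence, so her order must cover wild-type controls for every rescue experiment.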